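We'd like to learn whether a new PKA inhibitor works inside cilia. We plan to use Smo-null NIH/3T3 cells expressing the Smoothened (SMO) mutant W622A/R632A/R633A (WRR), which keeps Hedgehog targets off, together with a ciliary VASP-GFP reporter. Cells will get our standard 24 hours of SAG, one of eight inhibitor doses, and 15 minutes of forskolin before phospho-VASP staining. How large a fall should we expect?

Your assay window depends on a baseline that has been inferred from a different measurement. Knowing that a pathway's output is off doesn't fix the level of each signal within it, since a mutant may lose one activity and appear to keep another.

Silent target genes suggest high PKA activity, and hence plenty of phospho-VASP for your compound to remove. But SAG-treated WRR cells can already have a low ciliary signal, much like cells with wild-type SMO. You may therefore see only a small fall, and could conclude that a good inhibitor never reaches cilia.

WRR's failure to induce Gli1 doesn't predict its reporter signal. The cause of the split is unknown, and it hasn't been consistent between laboratories, so measure your baseline before spending compound. Compare null, wild-type, WRR and A635S cells after 100 nM SAG for 24 hours and 100 nM forskolin for 15 minutes, with Gli1 mRNA as a separate readout. A635S, whose added serine is meant to make the pseudosubstrate a substrate, is the mutant expected to suppress less, though it may offer only part of the window.

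For the dose series, I'd use the null cells. Titrate forskolin to an intermediate response, and use H89 to establish how far the signal can fall.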